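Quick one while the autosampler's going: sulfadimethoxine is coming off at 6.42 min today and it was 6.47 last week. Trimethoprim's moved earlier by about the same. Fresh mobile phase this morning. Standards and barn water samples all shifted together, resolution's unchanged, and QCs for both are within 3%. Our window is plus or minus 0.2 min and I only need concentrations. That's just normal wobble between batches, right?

Yes, that's normal wobble. A 0.05 min shift is under 1% and only a quarter of your window, and both compounds moving together in standards and samples is just what a fresh batch of mobile phase does. With resolution unchanged and QCs within 3%, let the run finish and quantify against today's standards as usual.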